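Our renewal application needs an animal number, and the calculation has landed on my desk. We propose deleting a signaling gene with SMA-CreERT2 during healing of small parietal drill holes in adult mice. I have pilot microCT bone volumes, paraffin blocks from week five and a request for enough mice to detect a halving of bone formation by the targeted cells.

I must settle the endpoint first, because halving those cells' output will not halve scan volume. The driver largely misses the dural surface, which contributes around three fifths of the repair. That leaves 0.4 × 0.5, or a fifth of new bone lost, and old bone in the scan dilutes it further. Powering for a 50% volume drop would leave us badly short.

I'll have the blocks cut through the defect centers and outline outer, edge and dural new bone separately, following the cement line and including a fixed flank of at least 0.5 mm. Injured reporters given our deletion dosing will establish which sites count as primary. The poorly labeled site becomes the internal comparison.

For each primary site, I'll take the standard deviation of the per-mouse means and set the difference to half the control mean. Mice per group is roughly 16 × (SD/difference)² for 80% power at a two-sided 5% level, before allowing for multiple tests. Pilot variances are shaky, so I'll try larger values too. MicroCT goes in as secondary.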